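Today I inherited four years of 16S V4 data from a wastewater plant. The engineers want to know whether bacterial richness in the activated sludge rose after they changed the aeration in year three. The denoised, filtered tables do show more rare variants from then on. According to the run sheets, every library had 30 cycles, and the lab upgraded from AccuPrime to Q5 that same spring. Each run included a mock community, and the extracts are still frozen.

The polymerase changed alongside the aeration. Despite its higher fidelity, Q5 could be making several times more chimeras. Denoising handles most miscopied bases, but chimeras often survive filtering and resemble rare taxa.

I will generate all two-parent chimeras from the mock references, then calculate each run's percentage of unfiltered mock reads at least three bases nearer a chimera than any reference. If that jumps at the switch, I will reamplify extracts from both periods with the enzyme that makes fewer, using minimal cycles, before saying anything about richness.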